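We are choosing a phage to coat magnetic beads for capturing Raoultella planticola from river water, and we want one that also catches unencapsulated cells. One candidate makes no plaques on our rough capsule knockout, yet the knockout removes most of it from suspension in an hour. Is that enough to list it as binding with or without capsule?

Not yet. Your knockout could look rough while retaining large polysaccharide, and cells lacking that material might escape your beads. Obtain a mutant in a different capsule gene. Compare extracts from equal numbers of both mutants and the parent by SDS-PAGE with alcian blue. At equal densities, measure each mutant's adsorption after 10 and 60 minutes against simultaneous cell-free blanks. Your claim gains support if binding survives without detectable polymer, and is doubtful if binding follows the polymer. This caution rests on limited, mixed Klebsiella evidence, so verify it in Raoultella.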